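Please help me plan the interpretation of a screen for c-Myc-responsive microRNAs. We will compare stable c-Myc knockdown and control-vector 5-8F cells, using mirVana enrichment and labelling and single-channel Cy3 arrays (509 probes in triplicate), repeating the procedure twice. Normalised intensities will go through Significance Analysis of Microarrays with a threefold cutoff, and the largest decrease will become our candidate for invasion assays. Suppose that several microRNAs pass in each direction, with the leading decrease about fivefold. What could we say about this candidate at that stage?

Let's put the two samples side by side and see which errors cancel. MicroRNAs differ in how well they label and hybridise, but we compare each sequence with itself, on the same probe and with the same dye, so those biases largely divide out. Overall array brightness is handled by normalisation. That could shift our baseline if c-Myc changes microRNA abundance broadly, but it would take a very large shift to manufacture a fivefold fall, and a handful of hits in each direction gives us no particular reason to suspect one.

Random noise doesn't cancel, and we are choosing the extreme of 509 probes. Triplicate spots protect against local blemishes, while repeating the procedure tests labelling and hybridisation. If the control signal is well above background and the fall appears in each run, fivefold is far beyond ordinary technical scatter. Picking the winner probably exaggerates its size, but is unlikely to invent it.

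What else differs? We have separately selected stable lines, so selection history or off-target silencing could contribute. That limits how firmly we attribute the change to c-Myc, but is acceptable when nominating a candidate.

We could therefore say that this microRNA is probably truly lower in the knockdown cells, perhaps by somewhat less than fivefold, and is a reasonable candidate for positive regulation by c-Myc. We'd take it forward, with routine qRT-PCR confirmation, ideally after an independent knockdown. Direct regulation and a role in invasion remain questions for the next experiments.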